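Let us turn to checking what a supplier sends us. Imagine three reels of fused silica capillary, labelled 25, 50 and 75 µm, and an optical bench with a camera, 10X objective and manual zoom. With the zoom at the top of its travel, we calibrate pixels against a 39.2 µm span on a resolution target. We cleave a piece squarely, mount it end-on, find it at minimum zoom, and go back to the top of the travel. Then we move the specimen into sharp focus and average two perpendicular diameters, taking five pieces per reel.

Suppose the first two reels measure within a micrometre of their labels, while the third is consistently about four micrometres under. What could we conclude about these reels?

My first concern is whether the magnification comes back after zooming out and in. An intermediate zoom setting could be hard to reproduce, but the top of the travel is a mechanical stop. Focusing by moving the specimen then puts the end face in the same object plane as the target. To read 75 µm as 71, the scale would have to be wrong by about 5%, far more than I'd expect from play at a stop. Such an error would also make the 50 µm reel read about 2.7 µm low, which it doesn't. Erratic returns would scatter the readings, and would hardly single out five pieces from one reel.

Next I wonder about edge placement or lens distortion. A bias in judging the rim should give a similar offset in micrometres for all three bores, and the first two limit that to about one. The largest bore does extend beyond the 39.2 µm calibration span, but it is still a small feature near the centre of the field, where distortion of several percent is implausible.

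Could the third reel's pieces be tilted? Foreshortening affects only one axis, so lowering the mean of two perpendicular diameters by 5% would need a tilt of roughly 25°. That would be obvious, and the rim would not focus all round.

I would conclude that the first two reels match their labels to within about a micrometre, and that the third really has a bore near 71 µm along the length sampled. Whether it is out of specification depends on the supplier's tolerance, which is often a few micrometres, so I would check that before complaining. I would use the measured value in calculations, since the shortfall means about 10% less cross-sectional area and about 20% less flow at a given pressure.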